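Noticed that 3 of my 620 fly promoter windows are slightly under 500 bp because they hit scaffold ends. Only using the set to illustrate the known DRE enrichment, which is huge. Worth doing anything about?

No, keep them as they are. Three slightly short windows out of 620 will make no practical difference to a strong DRE enrichment. Just note in the methods that windows were up to 500 bp, with three truncated at scaffold ends.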